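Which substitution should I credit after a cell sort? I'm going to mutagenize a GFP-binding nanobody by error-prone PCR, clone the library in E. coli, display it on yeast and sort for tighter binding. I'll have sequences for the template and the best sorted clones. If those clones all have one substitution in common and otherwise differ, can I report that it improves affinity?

Not from those sequences. A mutation can dominate an error-prone library before selection, and then even unrelated winners carry it whether or not it helps. Your template sequence won't tell you the library's starting frequencies.

Save some of the yeast going into the sorter, and sequence about four random clones from it. If they have the substitution, it is probably background, so look first at the changes that differ between winners. If none does, it remains a candidate. Put it alone into the sequence-verified parent, and credit it only if that nanobody binds more tightly.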